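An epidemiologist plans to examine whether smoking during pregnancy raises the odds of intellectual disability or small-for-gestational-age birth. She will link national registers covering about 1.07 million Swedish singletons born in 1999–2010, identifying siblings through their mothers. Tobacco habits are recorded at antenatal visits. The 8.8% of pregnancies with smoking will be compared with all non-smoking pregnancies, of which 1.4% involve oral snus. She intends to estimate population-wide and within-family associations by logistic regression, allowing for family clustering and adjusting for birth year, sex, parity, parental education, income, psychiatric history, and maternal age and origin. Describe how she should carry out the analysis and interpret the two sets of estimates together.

If this analysis gave a wrong answer despite sensible adjustment, I'd first suspect the exposure labels. Snus users count as unexposed although they receive nicotine. But they make up only 1.4% of the comparison group, so even if snus doubled risk, a true odds ratio of 2.00 would fall only to about 1.97. Mothers who stop smoking between pregnancies may use snus more often, yet even 10% use with a 30% excess risk would shift the sibling estimate by only about 3%. That would not hide a meaningful effect.

I'd give more thought to unreported smoking. Sibling estimates rest on mothers whose recorded habits change, and some apparent changes are reporting errors. This pulls those estimates towards one, although erasing a substantial effect would require much of the discordance to be false. Birthweight responds to smoking, so a persisting association with small-for-gestational-age birth would show that the contrast still captures real exposure.

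I would therefore proceed as planned. For each outcome, she should fit crude and adjusted population models with standard errors clustered by mother, using birth year to allow for unequal diagnostic follow-up. She should then fit conditional logistic models stratified by mother, keeping covariates that vary between pregnancies, especially parity, age, birth year and sex. She should report how many families are discordant for both smoking and outcome, repeat the population model among siblings to check comparability, and exclude snus users as a sensitivity analysis. Birthweight and gestational age should stay out of the disability model because they may be mediators.

An association that persists within families supports causation, subject to pregnancy-specific confounding. One that falls to about one with a reasonably narrow interval points to shared genetic or social causes, while a wide interval is inconclusive. I'd expect the growth association to persist, somewhat reduced, and the intellectual disability association to weaken substantially.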